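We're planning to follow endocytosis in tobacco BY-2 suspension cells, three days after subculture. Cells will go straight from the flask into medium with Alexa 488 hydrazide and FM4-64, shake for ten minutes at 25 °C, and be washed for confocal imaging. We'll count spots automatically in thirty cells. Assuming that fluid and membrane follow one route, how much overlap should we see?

You are treating addition as though it were arrival, with a dense material lying in between. Such material can starve a target of reagent however much is outside. Protein chemists find that cysteines buried in a protein stay largely unbonded after days in peroxide, which readily joins exposed ones, probably because the surrounding structure shuts it out.

For you, that structure is the cell wall. If it detains one dye longer, the earliest vesicles will leave with just the other. I would therefore suspect incomplete overlap even with a single route, though I can't give a figure for BY-2.

In Chara, a quick warm pulse produces many single-labelled endosomes that look like sorting, and most disappear when both dyes are loaded with endocytosis stopped by cold. The wall is the probable cause. So split your culture, chill half for ten minutes, and give it both dyes for 45 minutes on ice. Don't hold either back until warming. Wash cold, confirm that streaming resumes on warming, and score both halves after a 40-minute chase. If staggered arrival is responsible, the cold-loaded half should show clearly more overlap.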